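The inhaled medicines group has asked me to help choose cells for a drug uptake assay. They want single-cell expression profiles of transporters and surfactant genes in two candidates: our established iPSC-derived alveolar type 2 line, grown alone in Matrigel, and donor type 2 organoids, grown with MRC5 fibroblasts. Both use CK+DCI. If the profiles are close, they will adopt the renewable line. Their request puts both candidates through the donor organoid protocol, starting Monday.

That protocol could make us reject a good model. The donor cells need MRC5, but a week with those fibroblasts lowers SFTPC in iPSC-derived cells and sends some into a KRT17-positive transitional state. I'll leave our line feeder-free.

It also fills out about three times sooner, so one start date won't work. I'll seed donor organoids Monday, plate our line two weeks later, and capture both a week after that, at similar confluence in CK+DCI. Those timings are provisional until I check growth rates. My recommendation must mention that feeders and culture age differed.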